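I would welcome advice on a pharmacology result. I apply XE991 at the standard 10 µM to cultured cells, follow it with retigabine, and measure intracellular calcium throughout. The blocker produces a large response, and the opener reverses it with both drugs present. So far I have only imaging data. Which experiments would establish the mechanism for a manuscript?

Build the plan around how completely XE991 inhibits the particular channels in your cells. It is natural to infer a second target, but even a large calcium response can follow partial inhibition. Where channels include Kv7.5, roughly half the current may persist at your dose, and retigabine can enlarge it to more than you began with. Where Kv7.4 carries the current, very little comes back.

Begin with quantitative PCR to find the main subunits. Add immunostaining as support, remembering that signals from different antibodies are not quantitatively comparable.

Next, work out the fraction left available, u = 1/(1 + dose/IC50). Kv7.1 through Kv7.4 have IC50 values of 1–5 µM, whereas that of Kv7.5 is near 60 µM. This calculation can underestimate Kv7.5 inhibition, so let measurements overrule it. Multiply u by the fold increase that retigabine produces at a voltage relevant to your cells. An answer of about one or more means that Kv7 alone could account for reversal. Allow no enhancement for Kv7.1, which lacks the retigabine response.

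Then make the essential measurement under voltage clamp. Obtain the vehicle current Iv, the current in XE991 Ix, and the current in both drugs Ir. Report (Ir − Ix)/(Iv − Ix), which reaches one when everything lost is regained. Include Kv7.4 to show how a sensitive channel behaves. Should you need transfected Kv7.5, pairing it with Kv7.3 helps overcome its weak expression.

Finally, add voltage recording to your imaging. Restored potassium current should repolarize the cells as calcium falls, and progressively fuller block should erode the reversal. If the opener remains effective with nearly all Kv7 current verifiably gone, examine alternatives such as calcium channels.

Other researchers have obtained mixed results, so treat this as a hypothesis to check. The supporting currents come from transfected heteromers at −20 mV, and native cells could combine rescue with off-target effects.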